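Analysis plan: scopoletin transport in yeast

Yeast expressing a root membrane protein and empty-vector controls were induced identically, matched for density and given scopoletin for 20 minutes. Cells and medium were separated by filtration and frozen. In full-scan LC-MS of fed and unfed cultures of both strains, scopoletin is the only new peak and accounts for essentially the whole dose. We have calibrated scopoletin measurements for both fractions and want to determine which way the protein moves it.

Direction will be assigned directly from the scopoletin measurements. Such measurements can mislead when cells rapidly conjugate the substrate, as plant cells often do with coumarins, because an exporter may then raise the free compound while depleting a larger conjugated pool. Here, feeding produces no derivatives and the dose is recovered unchanged. The parent therefore represents the total, and no hydrolysis or conjugate assay is needed.

For each incubation, we will convert concentrations to moles of scopoletin in cells (C) and medium (M), subtracting any background in unfed samples. The outcome will be the retained fraction, C/(C + M). Recovery, calculated as (C + M) divided by the amount added, will be reported as routine quality control.

We will estimate the difference in retention between strains with a confidence interval, treating independent cultures as replicates. More scopoletin in expressing cells, with less in their medium, will be read as net import. Less in the cells, with more in the medium, will be read as net export.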